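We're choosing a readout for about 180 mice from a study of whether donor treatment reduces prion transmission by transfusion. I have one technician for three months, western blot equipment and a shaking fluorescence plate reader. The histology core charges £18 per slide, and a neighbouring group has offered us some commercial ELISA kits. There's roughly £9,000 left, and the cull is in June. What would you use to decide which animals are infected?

Unless your strain is BSE or vCJD, I'd use RT-QuIC on brain and spleen, since it catches subclinical infections that blots miss. In quadruplicate, 360 samples need about 20 plates with controls, or seven to ten weeks, which should fit your budget.

- Before June, secure recombinant PrP substrate, validate both tissues with your strain, and fix the scoring rule, such as two of four wells positive, repeating single positives.
- Test blinded, and blot the positives plus some negatives.
- Fix half of each brain, but reserve histology for discrepancies, as one slide per mouse costs £3,240.

For BSE, vCJD or any strain that amplifies poorly, screen with the ELISA instead, after checking that it detects mouse PrP. Transfused BSE or vCJD can leave only spinal cord deposits, or lesions without abnormal PrP, so for these also embed brain and three cord levels together from every mouse for PrP immunohistochemistry and H&E (£6,480, if immunostaining is included). Score against age-matched controls, counting specific deposits as infected and unexplained signs or lesions as suspected.

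Use fresh disposable instruments for each animal, because trace carryover causes false positives.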